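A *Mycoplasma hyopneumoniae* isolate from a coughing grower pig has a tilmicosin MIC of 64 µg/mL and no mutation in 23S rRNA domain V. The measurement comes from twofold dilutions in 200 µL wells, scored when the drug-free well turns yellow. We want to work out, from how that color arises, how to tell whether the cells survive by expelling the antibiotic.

Choose a pump inhibitor dose that leaves growth untouched, starting with 5 µg/mL reserpine. Yellowing requires a threshold amount of acid, and accumulated acid is roughly proportional to N₀(eʳᵗ − 1)/r, for inoculum N₀, growth rate r and time t. Anything reducing r can therefore lower the apparent MIC, including reserpine at the 20 µg/mL used for other mycoplasmas.

Thus MIC(without)/MIC(with) suggests efflux only when reserpine alone preserves r. At 5 µg/mL, that ratio can still reach several hundred. Evidence is sparse, so confirm that color timing and daily colony counts match solvent controls.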